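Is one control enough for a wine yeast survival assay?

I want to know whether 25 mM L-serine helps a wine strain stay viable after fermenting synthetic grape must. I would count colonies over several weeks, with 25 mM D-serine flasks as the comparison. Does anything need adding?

Yes. In BY4741 aged in synthetic complete medium, D-serine itself prolongs survival at 10–30 mM, though not at 5 mM. If your strain responds similarly, your comparison would underestimate L-serine.

Check by aging four triplicate groups in one batch: no supplement, and 25 mM each of L-serine, D-serine and sorbitol. If D-serine shifts survival, suspect osmolarity when sorbitol does likewise, and D-serine's own activity when it doesn't. Measure L-serine's total benefit against the unsupplemented flasks, and accept D-serine as a negative control only if it matches them.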